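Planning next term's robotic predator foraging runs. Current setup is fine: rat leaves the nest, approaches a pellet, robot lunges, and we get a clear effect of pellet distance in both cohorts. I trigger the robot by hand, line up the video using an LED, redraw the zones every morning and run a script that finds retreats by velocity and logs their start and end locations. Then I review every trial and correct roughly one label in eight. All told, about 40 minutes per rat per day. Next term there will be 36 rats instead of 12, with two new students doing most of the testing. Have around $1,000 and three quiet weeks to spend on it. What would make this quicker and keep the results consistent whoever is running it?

Automate the robot trigger first, since differences in the students' timing would change the experiment itself. At 36 rats, your current routine would take 24 hours a day, so review needs cutting too.

- In week one, add an infrared beam and an Arduino to fire the robot at a fixed distance from the pellet, matching your current trigger point. Have it flash the LED and log the time, so your script can align the video. Allow about $150 with spares.
- In week two, fix the camera and arena rigidly and keep the lighting constant, for about $250. Saved zones then need only a quick overlay check. Sort your old corrections by cause, too. If they're mostly wrong locations, define retreats from lunge to nest entry, since velocity thresholds clip the slow ends.
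- In week three, validate against your corrected trials, aiming for about 95% agreement, and have both students run practice rats from a checklist.

After that, review only flagged trials, such as those with lost tracking or no nest entry, plus a random 10%. If the robot confuses the tracker, mask it and add a beam at the nest door.

Give each student equal numbers from every group, and time a full practice day. If testing alone won't fit, run three staggered cohorts of 12.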